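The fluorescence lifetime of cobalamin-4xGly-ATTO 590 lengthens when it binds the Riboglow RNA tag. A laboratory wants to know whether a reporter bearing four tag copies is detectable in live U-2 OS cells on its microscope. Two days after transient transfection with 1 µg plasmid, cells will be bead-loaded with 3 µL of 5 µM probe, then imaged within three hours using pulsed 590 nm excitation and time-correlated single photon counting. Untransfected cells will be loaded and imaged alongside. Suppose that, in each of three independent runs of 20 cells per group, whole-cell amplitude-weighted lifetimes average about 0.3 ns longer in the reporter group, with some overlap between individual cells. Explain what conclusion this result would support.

Let's start with the plasmid and follow the signal forward. Some cells take up many copies, some few and some none, so after two days we have a wide range of tagged RNA levels. Some transcripts have decayed and some tags have misfolded, leaving only part of the pool able to bind. Bead loading then delivers a variable amount of probe, which either binds a tag and becomes less quenched or stays free with a short lifetime. Our whole-cell number blends those populations.

Could that variable expression mislead us? Cells with little RNA, or a large excess of probe, will sit near the untransfected value, while cells with a larger bound fraction will sit above it. That produces overlap and dilutes the average shift, but it cannot create a binding signal where there is no tag. It would matter if we were ranking reporters, whereas here we are only asking whether one is detectable.

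Where else could the probe go? It could stick to cellular material, or be cleaved and release unquenched dye. Both would lengthen the lifetime, but both groups have the same probe, loading and imaging window. Transfection itself would have to change those processes substantially. As a rough estimate, with free dye near 4 ns and quenched probe near 1 ns, an extra tenth of the emitting molecules would have to be freed, only in transfected cells and in every run. That is much less likely than the binding the probe is known to undergo. Finally, we count photon arrival times, so differences in brightness mainly affect the precision of the fit.

We can conclude that the four-copy reporter is detectable in live U-2 OS cells on this microscope, as a reproducible population shift of about 0.3 ns. The overlap is expected, and means only that we cannot classify every individual cell from its lifetime.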